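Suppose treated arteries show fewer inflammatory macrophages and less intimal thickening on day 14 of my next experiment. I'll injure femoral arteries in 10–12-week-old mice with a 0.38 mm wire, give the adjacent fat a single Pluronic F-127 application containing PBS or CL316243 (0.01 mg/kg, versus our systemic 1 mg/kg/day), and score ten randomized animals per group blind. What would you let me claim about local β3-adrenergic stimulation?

I'd let you claim that a single local application of a β3-adrenergic agonist to the perivascular fat reduces inflammatory macrophage accumulation and intimal thickening 14 days after wire injury, and that the effect is most likely local.

My first question is whether drug escaping from the gel could be treating the whole mouse. For a 25 g animal, you're applying 0.25 µg, or about half a nanomole. In a few tens of microlitres of gel, that's roughly 10–20 µM beside the fat, which is plenty for this agonist. But it's only a hundredth of one daily systemic dose, and about a fourteen-hundredth of a two-week course. CL316243 is potent, so I could imagine a little transient lipolysis elsewhere, but gradual release, dilution and clearance will leave distant fat with a tiny fraction of the local exposure. That makes a systemic explanation for the arterial change unlikely.

The gel won't last two weeks, but it doesn't need to. Macrophage recruitment begins in the first few days, and changing that early response can change the later lesion. Both groups get the same surgery and Pluronic, and randomization with blind scoring makes ten per group a reasonable comparison.

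I'd write, "Local perivascular β3-agonist treatment attenuated inflammatory macrophage accumulation and neointima formation," and give the effect sizes with confidence intervals. That the macrophage change causes the reduced thickening can go in the discussion as your proposed mechanism.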